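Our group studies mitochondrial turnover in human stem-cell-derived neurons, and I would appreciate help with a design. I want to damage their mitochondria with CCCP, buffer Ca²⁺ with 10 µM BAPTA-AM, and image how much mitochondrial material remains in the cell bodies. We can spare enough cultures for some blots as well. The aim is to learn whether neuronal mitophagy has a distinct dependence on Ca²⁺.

Spend those spare cultures on choosing a dose that leaves general autophagy running. In RPE1 cells overexpressing Parkin, 10 µM BAPTA-AM causes a marked fall in autophagic flux, so its block of clearance cannot demonstrate anything distinct to mitophagy. There, 5 µM slows CCCP-induced clearance with no detectable fall in flux. Your neurons need their own check.

Prepare replicate cultures with vehicle, 5 µM or 10 µM chelator. Cross these with the presence or absence of CCCP, and then with the presence or absence of 200 nM bafilomycin A1. Blot for lipidated LC3 and work out the increase that bafilomycin produces in each pair. The vehicle increase must be clear for the assay to be valid. Retain a concentration whose increase matches vehicle, and lower and retest one whose increase is smaller. Measure mitochondrial loss in parallel cultures free of bafilomycin. This reveals substantial flux losses, though slight ones can escape it.

Why the compound lowers flux is unsettled. Chelation might be responsible, but disturbing Ca²⁺ signals does not always stop autophagy, since chicken DT40 cells without IP3 receptors maintain flux. Both doses might share an off-target action, possibly on microtubule transport. The slower chelator EGTA-AM leaves RPE1 clearance intact, which fits fast local Ca²⁺ signals, an off-target effect or unequal loading. The LC3 blot will not choose among these explanations. None of them changes the dose test, because reduced flux confounds your reading whatever its origin.

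The uncertainty does mean that you need evidence from outside BAPTA. Try knocking down the mitochondrial Ca²⁺ uniporter or the three IP3 receptors jointly, with separate flux controls. Assess clearance by imaging, since immunoblots may miss the change.

Where clearance and flux only ever fall together, draw no mitophagy-specific conclusion from chelation. Where a dose reduces clearance and spares flux, adopt it and test the Ca²⁺ requirement genetically.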